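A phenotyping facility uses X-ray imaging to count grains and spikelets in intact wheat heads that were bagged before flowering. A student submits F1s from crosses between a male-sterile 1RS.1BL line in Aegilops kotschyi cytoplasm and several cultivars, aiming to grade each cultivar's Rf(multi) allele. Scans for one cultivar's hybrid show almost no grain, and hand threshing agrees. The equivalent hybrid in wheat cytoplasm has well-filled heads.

Seed set in an F1 reflects the whole hybrid, and it can be close to zero even when the restorer on 1BS is fully functional. This holds however the grains are counted.

**Question 1. What grade do the empty heads justify?**

They justify none yet. Threshing confirms the count, and the fertile control implicates the cytoplasm, but neither traces the failure to 1BS. Wheats with such F1s can restore normally one backcross later. Having only one copy is no explanation, since the backcross plants also have one, and a single copy usually gives about two thirds of full seed set. Genetic background may contribute, although the cause is unknown.

**Question 2. Which plants should the student scan to obtain a grade?**

She needs first-backcross plants. She should use the F1 as female and the 1RS.1BL maintainer as male, which retains the kotschyi cytoplasm and leaves the cultivar as the only source of intact 1BS. Markers or chromosome banding will identify the 1B + 1RS.1BL progeny, roughly one plant in two. She should raise these beside a known single-dose restorer, the sterile line and wheat-cytoplasm controls, bag the heads, and divide grains by spikelets for every plant. An F2 will not serve, because pollen without the restorer is at a disadvantage and the expected sterile quarter can nearly vanish.

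**Question 3. How should she interpret the new scans?**

Values near the single-dose control, about 2 grains per spikelet, indicate a functional allele. That is the most probable outcome, although the expectation rests on a small amount of greenhouse evidence. If the heads remain empty, as they should where the locus is deleted, she must confirm this through additional backcrosses and another tester before grading the allele as nonrestoring. Any hybrid intended for use also needs its own fertility check, since restoration can differ sharply between testers.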